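A hasty reader takes high viability one day after thawing to mean that stem cells in a gel have survived freezing unharmed. Yet they may later secrete less, stop multiplying and die, probably because overly fast cooling inflicts injuries that take days to appear.

Algae kept in darkness invite a similar error. A fluorescence ratio describing the potential efficiency of their photosynthetic machinery can stay healthy when no electron flow is measurable under light. Both tests ask less of the sample than its real job does.

**Worked case**

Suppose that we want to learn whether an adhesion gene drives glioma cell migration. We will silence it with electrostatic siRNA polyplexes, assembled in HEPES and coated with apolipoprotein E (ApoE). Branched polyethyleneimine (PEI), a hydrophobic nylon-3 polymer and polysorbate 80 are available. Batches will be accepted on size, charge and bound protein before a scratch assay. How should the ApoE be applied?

These acceptance tests are also easier than the job, so a useless batch can pass. Size, charge and binding correspond to early viability and the fluorescence ratio, while entry and silencing correspond to growth and electron flow. If delivery fails unnoticed, unchanged migration would wrongly clear the gene.

The analogy cannot say which coating fails. It has to be known that polysorbate 80 precoating, standard for solid nanoparticles, can abolish polyplex uptake while size and charge look normal and more ApoE binds. The mechanism is unproven.

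Coat directly instead. Mix polymer and siRNA in 10 mM HEPES, pH 7.2, wait 30 minutes, and add ApoE to 12.5 µg/mL for an hour at room temperature. Expect roughly 15% more uptake with PEI and 70% more with the hydrophobic polymer. Prefer the latter here, and confirm knockdown before scoring migration.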